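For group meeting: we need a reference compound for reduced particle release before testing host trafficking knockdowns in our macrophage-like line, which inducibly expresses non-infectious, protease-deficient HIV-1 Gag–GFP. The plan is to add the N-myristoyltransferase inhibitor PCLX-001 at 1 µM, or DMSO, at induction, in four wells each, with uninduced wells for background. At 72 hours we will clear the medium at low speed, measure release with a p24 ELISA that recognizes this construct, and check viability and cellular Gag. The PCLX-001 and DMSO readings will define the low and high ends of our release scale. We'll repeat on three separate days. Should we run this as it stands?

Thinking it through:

Will the drug reach Gag in time? Myristate is added during translation, and treatment starts at induction. Little previously modified Gag should exist. I expect 1 µM to inhibit strongly and reduce budding. Does the lack of processing spoil detection? No, the ELISA recognizes this construct. Uninduced wells cover assay background, and cellular Gag will reveal reduced expression.

Where does the unmyristoylated Gag go? It binds membranes poorly and builds up in the cytosol. Can it still reach the medium? It can if cells leak or die. PCLX-001 blocks myristoylation of many host proteins, and myeloid lines can be quite sensitive to it. Differentiated cells may tolerate it better, but 72 hours is a long exposure.

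What does the low-speed spin remove? It takes out cells and large debris. Soluble Gag stays in the supernatant with the particles, and the ELISA counts both. The treated wells could thus release few particles and still give a high reading.

Would the viability check protect me? It would catch heavy toxicity. But if most Gag stays inside cells, lysis of a small fraction could rival the normal particle signal while viability looks acceptable. The check also can't tell me how much p24 to subtract. Uninduced wells have no Gag to leak, and three repeats would carry the same error.

I think there is a substantial risk that the low end reads too high, compressing the scale or even reversing it. I'm confident that the assay cannot separate the two sources, though less sure how leaky this line will be.

I would not run it unchanged. I would keep the compound, but pellet the cleared medium through a 20% sucrose cushion and measure pelleted p24 relative to cellular Gag, doing the same for the knockdowns. I would also harvest at the earliest time that gives a solid DMSO signal, probably 24 to 48 hours.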